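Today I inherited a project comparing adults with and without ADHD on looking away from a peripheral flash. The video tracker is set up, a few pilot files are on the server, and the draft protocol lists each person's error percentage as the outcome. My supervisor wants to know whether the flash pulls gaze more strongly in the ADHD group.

Error percentage would lump that pull together with forgotten instructions and response speed. I will make fixation offset an urgent go signal, let it precede the flash by 0–350 ms, and keep every quick guess. Then I can compare curves of accuracy against flash-to-saccade time, reading capture from the dip near 100 ms, recovery from the 75% crossing, and lapses solely from each group's plateau. Without urgency, reflexive-looking errors often arrive at 160–250 ms, so lateness proves little. Reports are mixed, so I must first check these features in a fresh pilot.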